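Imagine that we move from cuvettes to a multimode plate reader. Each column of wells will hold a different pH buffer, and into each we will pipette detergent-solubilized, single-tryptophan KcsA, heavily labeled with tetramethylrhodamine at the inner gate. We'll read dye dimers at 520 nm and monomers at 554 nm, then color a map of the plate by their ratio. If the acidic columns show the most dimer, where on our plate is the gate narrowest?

Stacked dyes need the right orientation, and nearness alone doesn't provide it. This protein forms more dimers when acid pulls its labeled sites apart. Choose the dimer-rich wells and you've chosen the open gates! Our map simply distinguishes states.

So add rows labeled sparsely, around 0.05 dyes per subunit against 0.5, and switch to fluorescence anisotropy. Close neighbors trade excitation by homo-FRET, scrambling polarization. Check separately that lifetime is steady, because briefer emission also increases anisotropy. Then pick the columns where heavy labeling lowers anisotropy most.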